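A microbiologist would naturally assume that the largest dose gives the surest test of an antibiotic. Yet a greasy peptide placed in an agar well can suppress nearby bacteria at a modest dose and produce no clear zone at a much higher one. Nobody knows why. The general warning is that, for poorly soluble substances, adding material can defeat the purpose of adding it.

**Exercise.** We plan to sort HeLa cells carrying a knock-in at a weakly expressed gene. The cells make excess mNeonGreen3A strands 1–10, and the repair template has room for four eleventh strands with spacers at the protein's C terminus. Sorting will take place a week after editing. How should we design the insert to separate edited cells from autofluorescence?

**Solution.** Filling the template means seeking a stronger response by piling up a hydrophobic peptide. Under those conditions, much of the material may contribute nothing. Repeat number stands in for dose, and fluorescence for the clear zone. Just as an active antibiotic could be rejected, correctly edited cells could be discarded as negative. Only the pattern is known to be shared, and lowering the dose is no solution here, since one copy may also be too faint.

For this particular strand, four native copies provide about 1.3 times the signal of one, probably because the repeats adhere to each other. The insert therefore needs a redesigned repeat. Retain positions 1–13, omitting the unnecessary tail of one aspartate and two methionines. Prepare four candidates, ending in one or two added aspartates, with or without tyrosine replacing phenylalanine 12. Since single tags can hide poor repeat behaviour, test each as a four-copy H2B fusion with five-residue glycine-serine spacers, beside the native array. Put the array with the highest reference-normalised signal into the repair template.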